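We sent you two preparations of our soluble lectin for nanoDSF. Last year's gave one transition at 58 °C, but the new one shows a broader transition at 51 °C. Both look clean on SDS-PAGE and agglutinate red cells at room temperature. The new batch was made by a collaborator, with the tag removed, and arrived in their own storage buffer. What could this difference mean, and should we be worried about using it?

My best bet is that the storage buffer explains it, and the new batch is probably usable. A 7 °C shift is well within what buffer can do, but the broader transition deserves a check before quantitative work. Neither of your tests settles this, because SDS-PAGE says little about folding, and agglutination can look normal with much of the protein inactive.

The causes worth considering, likeliest first, are these:

- The buffer differs in pH, salt or glycerol. Exchanging into your own should restore the melt. Ask about detergent too, since even a mild one such as CHAPS can lower a melting point this much, though the size and direction vary with the protein.
- Bound metal or sugar differs. Many lectins need calcium, and legume lectins also need manganese, so EDTA or phosphate can leave a less stable, partly loaded population. Leftover elution sugar could also have stabilised the old batch. Dialyse thoroughly and restore any required metal.
- Tag removal changed the stability or left ragged ends. Intact mass will show trimming, while a correctly cleaved protein may simply melt lower.
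- Some protein has dissociated or aggregated during preparation or shipping. Size exclusion should reveal this and let you recover the correct oligomer.

The quickest test is to dialyse an aliquot of each into the same buffer, such as 20 mM HEPES, 150 mM NaCl, pH 7.4, with 1 mM calcium chloride if your lectin needs it. Spin them and send them back at matched concentrations, alongside untreated samples, with and without a binding sugar at 10 to 50 mM. Ask your collaborator for the buffer recipe and some spare buffer, so the old batch can be run in that too. This also checks for a detergent effect, which dialysis may not remove.

If the curves converge, carry on using it. If they don't, run size exclusion and intact mass, and compare agglutination titres by twofold dilution on the same red cells. The correct mass and oligomer, with a titre within one well, would satisfy me for work at room temperature or 37 °C. If the titre stays fourfold or more lower, repurify on a sugar affinity column.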